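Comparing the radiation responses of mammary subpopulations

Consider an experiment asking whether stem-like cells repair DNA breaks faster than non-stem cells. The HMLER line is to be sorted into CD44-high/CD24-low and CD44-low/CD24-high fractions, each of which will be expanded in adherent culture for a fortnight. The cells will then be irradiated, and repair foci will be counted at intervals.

A hasty result could attribute a mixed culture's repair rate to stem-like cells. Serum-free mammosphere medium seems the natural choice, yet within two weeks adherent stem-like cultures in it contain epithelial cells, while the non-stem fraction dies. Complete medium with 10% serum sustains both phenotypes for about a month.

Because laboratories report differing outcomes, first grow both fractions attached in each medium for 14 days. Compare their viability, morphology and CD44/CD24 profiles with freshly sorted cells, and adopt complete medium once it demonstrably keeps both alive and distinct.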